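Can a helpful step remove the very thing that an experiment needs? Biochemists often unfold a protein in urea to ease its entry into mitochondria. For proteins with strong targeting signals, this can reduce entry instead, probably because helper proteins from the surrounding extract are lost in the process.

Cell biologists meet something similar when they use an enzyme to collect cells growing out of heart tissue. Without serum, later harvests can dwindle as though the tissue were used up, probably because the dish's adhesive coating has been digested too. Each procedure seems to reach past its target and take something lightly attached.

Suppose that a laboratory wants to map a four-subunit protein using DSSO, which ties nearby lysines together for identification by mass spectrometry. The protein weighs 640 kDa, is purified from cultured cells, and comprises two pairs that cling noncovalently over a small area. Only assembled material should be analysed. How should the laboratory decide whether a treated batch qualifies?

The obvious choice is a native gel, which draws proteins through a mesh without unfolding them. But that is another procedure that can overreach, and the contact between pairs is the light attachment at risk. A good batch could look broken and be thrown away.

DSSO treatment can indeed make a complex separate in such a gel while it remains whole in solution. How commonly is unknown, and the reason is unsettled. The decision should rest on size-exclusion chromatography, which sorts particles in a flowing buffer. Run treated and untreated protein through one column, at similar concentrations and in physiological buffer. If they emerge at the same position, analyse that peak, regardless of gel bands. If extra peaks appear, retain the cleanly separated intact fractions. Few ties between the pairs need not signal failure either, because a small contact may have no lysines within reach.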